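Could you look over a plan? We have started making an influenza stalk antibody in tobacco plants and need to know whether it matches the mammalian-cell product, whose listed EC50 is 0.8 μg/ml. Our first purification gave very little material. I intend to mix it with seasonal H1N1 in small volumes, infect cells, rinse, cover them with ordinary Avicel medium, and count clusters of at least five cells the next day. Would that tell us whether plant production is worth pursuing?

Spend your scarce antibody on the Avicel, at the full test concentration. Clusters require spread, which stalk antibodies can restrain after entry. Rinsing yours away could raise its EC50 roughly tenfold, and you might wrongly blame the plants. Titrate both products together, leaving antibody on until fixation. The premixing step may be expendable, but that rests on a single antibody. Check first with the mammalian product, comparing continuous, overlay-only and washout exposure in triplicate. If the first two agree, confirm that with your plant material before dropping the premix.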